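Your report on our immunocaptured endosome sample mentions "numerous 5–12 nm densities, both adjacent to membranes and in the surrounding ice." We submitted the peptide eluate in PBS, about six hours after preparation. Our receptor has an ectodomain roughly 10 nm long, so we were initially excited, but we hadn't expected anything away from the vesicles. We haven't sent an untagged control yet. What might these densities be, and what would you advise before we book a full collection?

The densities in open ice are most likely soluble protein, and some near the membranes may be the same material. We would not assign any to your receptor yet. In an intact endosome its ectodomain should face the lumen, so the best candidates are inside, attached to the membrane.

The likeliest source is lysate protein carried through the washes, followed by contents leaking from damaged endosomes, then antibody shed from the beads. The elution peptide itself is too small to see.

To distinguish these, pellet an aliquot at 100,000 g for 45 minutes and compare supernatant and pellet by silver stain and receptor blot. Run an untagged preparation and a beads-only elution alongside. Bands shared with the untagged sample indicate carryover, which calls for extra washes and a fresh tube before elution. Soluble luminal proteins such as cathepsin D suggest leakage, so handle more gently and freeze within an hour or two. Bands near 50 and 25 kDa in the reduced beads-only sample indicate antibody, so prewash or crosslink the beads.

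Before booking, pass the eluate through a small Sepharose CL-2B column and keep the void fractions. The endosomes emerge ahead of free protein from any of these sources, which washing alone may not remove. Send these fractions for a short screen with the untagged control and some pre-column eluate, to check that the ice is cleaner and the endosomes remain intact. A few tomograms would show which densities are truly attached. To identify the receptor, compare with receptor-depleted endosomes captured through an independent marker, or use specific labelling.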